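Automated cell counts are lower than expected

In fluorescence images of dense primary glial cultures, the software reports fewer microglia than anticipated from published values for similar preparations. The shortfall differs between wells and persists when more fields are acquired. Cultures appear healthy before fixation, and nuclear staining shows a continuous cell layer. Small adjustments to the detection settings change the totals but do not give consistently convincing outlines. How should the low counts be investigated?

Most likely the software is finding bright, round microglia and missing dim, branched ones in the dense layer. Poor outlines make the totals unreliable, so first hand-count about ten raw fields from high- and low-count wells, blinded, and compare with the detection overlay.

- If visible cells are missed or merged, stop outlining whole cells. Subtract background, segment nuclei with StarDist or Cellpose, and score marker intensity in a 1 to 2 µm ring around each, setting the cutoff against a negative control.
- If manual counts are also low, suspect staining or focus. Lectins can miss ramified microglia, so stain a sister well for Iba1 and take a short z-stack to catch cells beneath the astrocytes.
- If Iba1 counts are low too, compare phase images before and after washing. Loose microglia detach unevenly between wells, which gentler washes and adding fixative directly to the medium will reduce.
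- If none of these applies, the counts are probably real, since microglial content varies widely with age, serum and feeding.

More fields won't correct a systematic bias. Validate the revised settings on fresh images from every condition, aiming for roughly 10% agreement with manual counts, then lock them. Report cells per area as well as percentages, because merged nuclei distort the denominator. If crowding still defeats the analysis, nuclear PU.1 staining is much easier to count.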